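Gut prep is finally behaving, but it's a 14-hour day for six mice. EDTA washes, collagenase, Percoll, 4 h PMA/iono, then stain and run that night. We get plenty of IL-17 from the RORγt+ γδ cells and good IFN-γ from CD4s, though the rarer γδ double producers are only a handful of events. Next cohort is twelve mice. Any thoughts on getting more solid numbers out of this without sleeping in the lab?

The double producers are probably scarce because PMA/ionomycin alone draws almost no IFN-γ from gut γδ17 cells. Prime with 40 ng/mL IL-23 for three hours without a transport inhibitor, then add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. IL-12 tends to reveal fewer double producers. This applies to healthy adult small intestine, so check the gain on a split prep before the cohort. It measures inducible capacity, though, so keep the four-hour assay if you need to compare with earlier cohorts.

That adds 2.5 hours, so stop at fixation, and run two batches of six with groups balanced across days. After stimulation, do the viability and surface stains, fix, wash and refrigerate. Stain intracellularly and acquire the next day, checking once on a split sample that RORγt and your tandems hold up.

A few changes will help either way:

- Try a single 40% Percoll spin, which is quicker and usually loses fewer cells.
- Stimulate and acquire nearly the whole prep, reserving some for an unstimulated control. Ten positive events carry about 32% counting error, whereas 100 carry 10%.
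- If counts stay low, analyze positive and parent counts per mouse with a beta-binomial model. Pool mice only as a last resort, since it costs replicates.

If the day is still too long, pilot overnight IL-23, with and without IL-1β or IL-12 plus IL-18 (about 10 ng/mL each), adding brefeldin and PMA/ionomycin for the last four hours. If that matches the short priming, you go home after plating.

Don't hold undigested gut overnight to save time, because viability suffers badly.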